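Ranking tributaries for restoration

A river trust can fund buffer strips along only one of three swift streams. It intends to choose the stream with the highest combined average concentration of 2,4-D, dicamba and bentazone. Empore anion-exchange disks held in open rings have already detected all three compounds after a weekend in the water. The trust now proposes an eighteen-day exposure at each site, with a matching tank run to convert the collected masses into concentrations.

Match the exposure to the physical life of the disk before collecting any ranking data. Unprotected disks in swift water may begin to deteriorate after about a week, leaving material that is hard to handle or extract by day eighteen. They are best confined to screening lasting one to four days. For this survey, fit a 0.2 µm polyethersulfone membrane in both tank and stream. Evidence for the one-week limit is narrow, so check spare disks locally before trusting bare ones for longer.

Prepare the membranes with an overnight methanol soak and a rinse. Condition the disks successively with acetone, methanol, water, 1 M sodium hydroxide and water, and keep them wet. Establish recovery from spiked, dried disks using 10 mL of 9:1 ethyl acetate/acetic acid, removing all acetic acid before methylation. Compounds with a pKa near 2 can recover poorly.

Expose the covered assemblies to spiked river water and withdraw them over time. Renew the water before about 10% of its volume has been cleared, analysing it before and after renewal. For each herbicide, fit the mass to M(t) = M∞(1 − exp(−kt)), in which M∞ is the plateau and k is the rate constant. Regress mass on time as far as the half-time, ln(2)/k. The slope divided by the mean water concentration is the sampling rate, Rs.

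Let the fastest-equilibrating herbicide set the deployment length. Half-times can be as short as six days even behind a membrane, and an extension is justified only when later points leave the slope almost unchanged. An overlong exposure understates the fast compounds, so a stream dominated by them could wrongly lose the funding.

Cover the eighteen days with consecutive deployments if necessary. Record disk condition, compare replicates and calculate each concentration as M/(Rs × t). Weight the periods by duration, sum the herbicides and then rank the streams.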